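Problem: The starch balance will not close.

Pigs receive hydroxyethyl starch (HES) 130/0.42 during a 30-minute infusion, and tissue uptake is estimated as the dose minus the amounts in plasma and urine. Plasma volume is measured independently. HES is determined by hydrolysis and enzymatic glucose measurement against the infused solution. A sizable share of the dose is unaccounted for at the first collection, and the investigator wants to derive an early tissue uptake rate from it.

Likely cause: Some of the missing starch is still in plasma. The enzyme detects only unsubstituted glucose, while circulating HES becomes more substituted, mostly during infusion. Plasma content is therefore underestimated from the first collection, and subtraction turns that error into apparent rapid uptake.

Remedy: Remeasure before fitting any rate.

1. Run o-toluidine, which detects substituted glucose too, on all plasma hydrolysates and identically treated infusate standards. Expect about 15–30% more HES, both initially and through four hours.
2. Multiply these concentrations by plasma volume at every collection, especially the first.
3. Measure urinary HES by total glucose as well, since it cannot be assumed to match the infusate. Then recalculate dose minus plasma amount minus cumulative urinary amount.
4. Verify that the assays agree on ice-cold blank plasma spiked with infusate and worked up immediately. Agreement there, with a gap in the animals' samples, supports a changed polymer.

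Do not normalize the assays to each other at the first collection, because that preserves most of the error. The quoted range has a narrow evidence base and cannot replace remeasurement.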